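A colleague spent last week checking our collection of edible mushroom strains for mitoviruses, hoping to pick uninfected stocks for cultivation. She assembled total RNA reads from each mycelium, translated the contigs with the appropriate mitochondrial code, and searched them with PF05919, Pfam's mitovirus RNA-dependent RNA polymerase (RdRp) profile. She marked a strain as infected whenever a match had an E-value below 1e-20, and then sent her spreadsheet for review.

The infection calls are premature. The alignment underlying PF05919 has included reverse transcriptase (RT) relatives, so proteins from fungal mitochondrial group II introns can pass even a severe cutoff. She should make a tree of that alignment, locate the RdRp and RT branches using well-annotated members, and build a profile from each if both appear. She should then rescore every match and pursue only those with a higher bit score against RdRp. Close calls, judged from known examples withheld from both profiles, stay undecided. No stock should be discarded until its surviving matches have been validated.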